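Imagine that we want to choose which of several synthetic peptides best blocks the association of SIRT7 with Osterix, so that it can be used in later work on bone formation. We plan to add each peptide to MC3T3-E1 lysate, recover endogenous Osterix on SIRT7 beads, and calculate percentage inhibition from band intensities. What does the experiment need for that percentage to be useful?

The bait lane, B, contains specific capture plus background, which the tag-only lane, T, estimates. Dividing by the corresponding input, I, gives relative capture, F = (B − T)/I. Percentage inhibition is then 100 × (1 − F/F₀), where F₀ is capture without peptide.

Everything thus rests on F₀. As it approaches zero, small errors in the bands swamp the ratio. Untreated MC3T3-E1 cells create this difficulty because SIRT7 captures little of their Osterix. We cannot infer a good baseline from Osterix overexpressed in HEK293T cells, which binds strongly even without treatment.

SIRT7 does capture the endogenous protein when living MC3T3-E1 cells have been given nicotinamide. This sirtuin inhibitor probably preserves acyl groups that favor binding, and adding it at lysis could not replace any already removed.

It follows that the assay begins in the culture dish. Pretreat with nicotinamide, adjusting from the 10 mM for 24 hours used to raise Osterix acylation in primary osteoblasts. Verify that B exceeds T without peptide, and divide that lysate among all the competition reactions.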